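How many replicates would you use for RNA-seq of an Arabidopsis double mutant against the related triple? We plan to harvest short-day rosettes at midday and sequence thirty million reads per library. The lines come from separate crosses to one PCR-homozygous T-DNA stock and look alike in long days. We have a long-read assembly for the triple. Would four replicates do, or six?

All the replicates on each side will descend from one cross, and only one side has been examined closely. Whatever a founder happens to carry can recur throughout its descendants, so replication makes an inherited confounder look more convincing.

If your double had extra copies of the genes flanking the insertion, their transcripts could be raised in every library. You would conclude that the third mutation lowers their expression.

Lines sharing a T-DNA can differ by just such a rearrangement, probably inherited from a mixed stock, while their PCR bands and long-day appearance match. The triple's assembly cannot speak for the double.

Start with four replicates, and spend the savings on long reads from the double's experimental seed batch. Assemble its locus separately, and plot both lines' depth across several hundred kilobases on either side. A block at 1.5 or 2 times the genome median indicates duplication. If you find one, rebuild that genotype with an independent allele before making libraries.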